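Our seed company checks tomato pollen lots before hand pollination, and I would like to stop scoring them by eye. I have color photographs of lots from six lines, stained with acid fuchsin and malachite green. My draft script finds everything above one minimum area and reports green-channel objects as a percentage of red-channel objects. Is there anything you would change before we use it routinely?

First, look beside the viable grains of each line for small magenta balloons. They occur in some grapevines, where they enter the green count without entering the red and make pollen look better than it is. Tomato needs its own validation.

If you find them, measure your grains and split the size setting. Red's lower limit must retain the aborted grains, while green's should sit just short of the smallest truly viable grain across your lines. Check each line against scores made by eye, and keep scoring manually wherever the balloons reach grain size.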